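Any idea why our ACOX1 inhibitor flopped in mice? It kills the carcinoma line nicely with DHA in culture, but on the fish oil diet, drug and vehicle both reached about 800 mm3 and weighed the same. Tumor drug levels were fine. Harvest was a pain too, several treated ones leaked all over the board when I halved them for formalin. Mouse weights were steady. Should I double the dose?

Don't double it yet, because the drug may have worked. On a fish oil diet, ACOX1 inhibition can deplete cancer cells without shrinking the tumor, apparently because fluid, necrosis and possibly stroma fill the space. Calipers and intact weight count all of that as tumor, and the leaking fits. Untreated tumors can also liquefy at 800 mm3, so the test is whether the treated group has fewer living cancer cells.

Get H&E and pan-keratin sections across the full cut face of every fixed tumor, ideally at three levels. Keep torn sections, which may come from your best responders. Have someone blindly score the area of intact, keratin-positive cells outside necrosis, excluding skin. Divide by total tissue area, including necrosis and stroma but not tears or cavities, then multiply by drained weight to estimate viable burden. Blotted weights of the fixed halves are a rough substitute, whereas intact weights could understate the response in the leakers. Add Ki-67 and cleaved caspase-3 on the viable rim.

If viable burden is lower, repeat at the same dose with that as your primary endpoint. If it really is equal, I'd check these in order:

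- The tumors may not have received enough DHA. Measure their fatty acids if you have frozen tissue, and check the diet's DHA content. Fish oil oxidizes readily, so store the chow frozen and replace it every day or two.
- The drug may be present without inhibiting ACOX1, since total levels include bound drug. Look for reduced enzyme activity or a raised C26:0 to C22:0 ratio. Poor inhibition would justify a small trial of higher or more frequent dosing.
- The cells may be protected in vivo. The vitamin E added to fish oil diets is an unlikely cause, since this combination kills mainly by apoptosis rather than ferroptosis. Leave it alone unless vitamin E or ferrostatin-1 rescues your cultures.

Next time, weigh each tumor intact, cut it over a dish, photograph the faces and reweigh after draining. Freeze some viable rim, and take a few tumors at 300 to 400 mm3, when spontaneous necrosis should be less of a confounder.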